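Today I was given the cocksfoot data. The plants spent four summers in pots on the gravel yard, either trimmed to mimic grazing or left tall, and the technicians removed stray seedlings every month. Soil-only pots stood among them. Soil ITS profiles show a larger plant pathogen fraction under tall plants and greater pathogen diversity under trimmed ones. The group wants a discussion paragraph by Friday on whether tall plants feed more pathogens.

Before I explain anything, I must find out which fungi make up that difference and what they live on. "Plant pathogen" only tells me that a genus attacks some plant. After four summers there may well be moss in those pots, and a single moss parasite such as Eocronartium could move the entire total. Monthly seedling removal would have left the moss in place. Nor would absence from soil-only pots tie a fungus to cocksfoot, since those pots also lack its shade and may have different moisture and inhabitants.

First I will split the guild into variants and genera. Each one's contribution is its mean share in tall pots minus its mean share in trimmed pots, divided by the same difference for the guild. I will also test each genus with a negative binomial model, correcting for false discovery rate.

Next I will check the identifications of the top contributors and read their host records, sorting them into plausible cocksfoot pathogens, generalists and specialists on something else. From yard photographs and notes, I will estimate moss, liverwort and weed cover in every pot, including the soil-only ones.

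Then come the refits, once without the dominant taxon and once without all specialists on other hosts, with effect sizes tabulated beside the originals. I must redo diversity as well, because trimming could raise evenness just by suppressing one abundant fungus.

If the pattern goes when one taxon goes, Friday's paragraph describes that taxon. Should its host be moss, I have no clear evidence of changed pressure on cocksfoot. Should it be a cocksfoot pathogen, it counts, however dominant it is. A response shared across plausible grass pathogens would make tissue supply worth testing.

Finally, the moss explanation rests on slender evidence. I will test whether the fungus tracks moss cover and ask for moss and cocksfoot tissues to be sequenced separately.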